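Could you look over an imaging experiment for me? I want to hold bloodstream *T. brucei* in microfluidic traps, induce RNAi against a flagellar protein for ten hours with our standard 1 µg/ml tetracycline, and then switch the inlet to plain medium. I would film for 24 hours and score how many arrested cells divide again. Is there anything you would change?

I would settle the dose before filming. A VSG RNAi line arrests maximally with only 300 pg/ml doxycycline, or less consistently with about 2 ng/ml tetracycline, so your dose could be hundreds of times too generous. After a 12-hour pulse at that doxycycline dose and a wash, its cultures regrow, probably because too little inducer stays behind to maintain RNAi. Switching an inlet does not establish that induction has stopped.

Try 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline in the device, beside your standard treatment. At ten hours, switch half the channels to plain medium. Choose the lowest dose that holds the unswitched channels fully arrested. I can't promise that more cells will recover this way, so collect cells from parallel devices and check that target mRNA returns.

Film plenty of traps, too. The VSG cultures lag for about a day and recover from only a small minority of cells. Extend your recording to at least three days, and interpret nondividing cells only once the mRNA is back.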